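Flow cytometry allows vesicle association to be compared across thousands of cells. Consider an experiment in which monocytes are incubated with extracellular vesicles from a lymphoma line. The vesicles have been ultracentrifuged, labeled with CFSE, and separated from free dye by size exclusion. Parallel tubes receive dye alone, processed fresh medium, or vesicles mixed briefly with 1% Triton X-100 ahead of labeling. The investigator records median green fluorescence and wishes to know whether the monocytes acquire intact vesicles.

A cytometer registers labeled protein regardless of what carried it to the cell. Any vesicles that withstand detergent, and any aggregates large enough to elute with them, therefore contribute to the reading. The detergent histogram may overlap the untreated one even though the dye and medium histograms sit at background.

The control must itself be tested. Process equal inputs, then assess each eluate for particle number, fluorescence, and ultrastructure. Membranes visible by electron microscopy after treatment indicate unfinished lysis, for which more detergent and time are worth trying. Fluorescent, membrane-free particles point toward aggregates and a further separation by density.

Give cells equal eluate volumes and verify with serial dilutions that a large loss would be detectable. Using median fluorescence, express the remainder as 100 × (detergent − dye-only) / (untreated − dye-only), with a confidence interval over separate preparations. A small remainder supports a detergent-sensitive carrier, whereas a large one leaves the carrier unidentified. Direct evidence is sparse and comes from imaging, so each cytometry assay needs its own verification.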